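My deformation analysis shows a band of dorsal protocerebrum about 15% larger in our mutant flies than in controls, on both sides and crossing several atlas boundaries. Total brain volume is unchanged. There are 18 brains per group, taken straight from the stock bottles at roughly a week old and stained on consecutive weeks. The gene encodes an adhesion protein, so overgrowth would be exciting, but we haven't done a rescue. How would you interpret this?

I wouldn't call it overgrowth yet. Were the groups matched for sex? Males have a thicker arch across the dorsal protocerebrum, joining an enlarged ring around each mushroom body peduncle. These regions cross atlas boundaries and are roughly 40% larger in males, so a substantial excess of males among your mutants could give your band. If sex wasn't recorded, learn these features from known-sex nc82 stacks, check your accuracy blind, then sex your raw stacks and compare within each sex. Use DA1 size as a cross-check, since the mutation might itself alter the arch.

If sex doesn't explain it, I'd consider these in order:

1. Staining or mounting differed. If the genotypes were stained in separate weeks, altered edge brightness or compression could register as local expansion without changing total volume. Process both together and mount with spacers.
2. Registration was biased. Inspect the dorsal edge in each warped brain, then repeat with a template built from both groups.
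3. Rearing or background differed. Crowding, age and social experience affect neuropil size, and separate stocks diverge. Use density-controlled vials, flies aged to within a day, and backcrossed controls.
4. The phenotype is real. Arbors cross atlas boundaries, and an adhesion defect could cause looser packing or mistargeting as well as extra growth.

Also measure dorsal thickness against internal landmarks in the raw stacks, blind to genotype, and compare brightness and flattening between weeks. If the difference disappears, suspect registration. If it remains, batch is still possible, so repeat with 15 to 20 brains of one sex per genotype in interleaved batches, defining the band in advance as your test region.

Should it replicate, test a second allele or the mutation over a deficiency, then do the rescue and label the neurons there to see what has expanded.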